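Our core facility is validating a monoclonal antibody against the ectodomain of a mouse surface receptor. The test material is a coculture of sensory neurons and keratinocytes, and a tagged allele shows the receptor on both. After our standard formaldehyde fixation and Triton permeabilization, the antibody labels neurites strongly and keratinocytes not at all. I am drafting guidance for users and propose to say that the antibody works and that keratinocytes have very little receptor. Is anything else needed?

Hold the statement about keratinocytes until you have tried the antibody on unfixed cells. Good neurite staining establishes performance in neurites only. In Drosophila, rat anti-Basigin labels fixed neurons yet misses the epidermis unless it is added before the fixative. Whether your monoclonal shares this behavior is unknown, as the precedent is a qualitative one from a single reagent, but your tagged allele gives good reason to look.

1. Give live coverslips 15 minutes of primary at room temperature in a physiological saline with no detergent. Start from 1:100 and titrate on keratinocytes.
2. After three PBS washes lasting 3 minutes apiece, apply 4% paraformaldehyde for 18 minutes.
3. Stain sister coverslips in your usual order, and leave primary off others.
4. Divide each group between 0.3% Tween-20 and your Triton buffer for all steps after fixation. The Basigin antibody is said to need Tween-20, but yours may differ.
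5. Add secondary and acquire all images identically.

If keratinocytes label only when stained alive, recommend that order for them. Compare with untreated tagged cells to spot antibody-induced clustering, and tell users that internal receptor will go unseen.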